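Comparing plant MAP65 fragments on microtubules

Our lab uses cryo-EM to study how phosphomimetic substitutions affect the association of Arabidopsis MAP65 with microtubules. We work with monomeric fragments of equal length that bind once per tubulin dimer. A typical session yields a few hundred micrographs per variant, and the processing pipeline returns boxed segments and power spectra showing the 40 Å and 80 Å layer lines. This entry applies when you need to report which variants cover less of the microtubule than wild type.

Fragments attached to successive dimers form an 80 Å repeat, and their scattering adds up to a layer line. Empty sites weaken it, but so do fragments that stray from register. Approximately, intensity follows f² × exp(−4π²σ²/80²), where f is the fraction of sites filled and σ is the root-mean-square axial shift. A fully bound variant with σ of 15 Å thus looks half bound, even after normalization to the 40 Å line.

1. Collect bare microtubules and replicate saturated wild-type samples under your variants' conditions. These define empty and full.

2. View the raw images, discarding damaged filaments and logging their frequency. Note any ragged fringe, because it hints at loosely ordered protein.

3. Build aligned real-space sums without choosing segments by their coats. Choosing would bias every variant towards saturation.

4. Average down the filament axis and scale to the wall, keeping defocus and protofilament number matched. Axial shifts then stop mattering.

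5. Integrate the density outside the wall to obtain M, and report C = (M − M_bare)/(M_saturated − M_bare). This is the essential measurement. Keep the band broad, since movement flattens peaks and spreads their mass.

6. Sum the power spectra separately and compare them with the controls. Read beside C, the 80 Å line tells you about order.

7. Set the pass mark from the variation among saturated replicates, and bootstrap over micrographs, so that noise is not called a binding defect. Report a dense coat with a weak line as bound but disordered, and expect a blurry map. Report reduced coverage only if density falls too.

8. Co-sediment ambiguous variants in the grid buffer, because highly mobile fragments may be invisible in averages. Include a spin without microtubules to reveal aggregation.

The supporting evidence is limited and comes from kinesin. Check C against pelleting for your own controls before relying on it for MAP65.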